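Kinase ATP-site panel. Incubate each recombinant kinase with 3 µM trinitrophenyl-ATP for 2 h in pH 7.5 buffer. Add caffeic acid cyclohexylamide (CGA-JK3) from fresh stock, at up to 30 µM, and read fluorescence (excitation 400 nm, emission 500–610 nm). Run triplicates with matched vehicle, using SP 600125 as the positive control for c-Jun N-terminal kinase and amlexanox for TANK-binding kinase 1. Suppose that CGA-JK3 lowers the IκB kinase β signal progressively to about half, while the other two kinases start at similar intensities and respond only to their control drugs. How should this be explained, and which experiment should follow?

Trinitrophenyl-ATP fluoresces weakly in water and more brightly when held in a nucleotide pocket. A compound that displaces it therefore lowers the signal towards that of the free probe. The responses to SP 600125 and amlexanox show that displacement is detectable in the two kinases that ignore CGA-JK3.

A fall could also occur if CGA-JK3 absorbed the light or quenched the probe. However, all three kinases are read with the same probe, compound concentrations and wavelengths, and they start at similar intensities. An optical effect large enough to halve one signal would lower the other two as well, and they do not move. The chemistry agrees, since caffeic acid amides absorb mainly around 290–330 nm and very little at 400 nm when fresh at pH 7.5, while 30 µM is far too dilute for appreciable collisional quenching. Any fluorescence from the compound would add signal across the panel. Optical interference therefore does not explain the fall.

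The remaining half of the signal need not mean that half the sites still hold probe, because free probe contributes background and the titration may not have reached saturation. The concentration needed for displacement also depends on the probe's own affinity, so it is not itself an inhibition constant. What the binding result does predict is that CGA-JK3 will inhibit catalysis and that extra ATP will overcome it.

The best explanation is that CGA-JK3 displaces the probe from the ATP site of IκB kinase β, selectively over the other two kinases at up to 30 µM. The next experiment is an IκB kinase β activity assay, measuring initial rates of IκBα peptide phosphorylation across a range of ATP concentrations at several CGA-JK3 doses. ATP competition should raise the apparent Km for ATP while leaving Vmax unchanged, and the fit will give Ki.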